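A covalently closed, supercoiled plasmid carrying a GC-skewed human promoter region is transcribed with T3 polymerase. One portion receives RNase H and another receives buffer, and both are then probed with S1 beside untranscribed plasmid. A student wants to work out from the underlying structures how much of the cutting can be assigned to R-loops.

Start with what S1 needs, which is unpaired DNA. A hybrid supplies it by displacing the nontemplate strand. If displacement began at a nick, that strand could fold away and leave the template bare after RNA removal. This plasmid is covalently closed, so the strand stays anchored on both sides and reanneals.

The ordinary calculation therefore follows. Cutting without RNase H reflects background plus R-loops, while cutting after RNase H reflects background. Subtract the second cut fraction from the first to estimate hybrid-dependent cutting, checking that the treated sample approaches the untranscribed level.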